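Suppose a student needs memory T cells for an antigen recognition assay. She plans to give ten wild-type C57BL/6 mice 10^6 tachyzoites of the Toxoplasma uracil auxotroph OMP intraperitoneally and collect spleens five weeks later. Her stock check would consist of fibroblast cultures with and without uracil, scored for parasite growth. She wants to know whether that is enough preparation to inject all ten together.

Paired cultures measure whether a parasite still depends on the nutrient omitted from one of them. OMP lacks enzymes needed to supply its own pyrimidines, and added uracil bypasses the defect. Revertants or wild-type contaminants need no such help. Growth with uracil therefore shows that the stock is alive, while growth without it exposes parasites that should not be there.

Getting from that result to an animal's outcome requires one more piece of information, which is how the host handles parasites that really are auxotrophic. In some immunodeficient hosts, the inference fails. Rag1−/− mice on the C57BL/6 background die two to three weeks after this same inoculum, and the parasites multiply without losing their uracil requirement. That is why an unfamiliar pairing of auxotroph and immunodeficient host needs a small pilot lasting beyond day 21.

Here the recipients are wild-type C57BL/6 mice, for which 10^6 intraperitoneal OMP tachyzoites are nonlethal. The strain, dose, route and background all match established use. The remaining question is whether the tube contains what it should, and her cultures address that. The procedure follows directly.

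1. Wash a sample of the tachyzoites, so that uracil from the maintenance medium does not carry over into the test.
2. Add equal numbers to matched fibroblast monolayers, one set with 300 µM uracil and one without.
3. Incubate for three days, then examine both for vacuoles filled with dividing parasites.
4. If parasites grow without uracil, replace the stock. If neither set grows, repeat with a fresh, viable preparation.
5. If only the supplemented set grows, wash and count the inoculum and inject all ten mice, with routine welfare checks.

A preliminary mouse group would spend animals on a settled question. Once the stock passes, she should immunize the whole group and collect the spleens at five weeks.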